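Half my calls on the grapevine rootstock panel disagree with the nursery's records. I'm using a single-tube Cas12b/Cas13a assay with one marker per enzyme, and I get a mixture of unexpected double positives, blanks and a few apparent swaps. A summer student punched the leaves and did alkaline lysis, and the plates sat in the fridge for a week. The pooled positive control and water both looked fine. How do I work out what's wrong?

I'd suspect the extracts first. Grape polyphenols and a week in the fridge could explain blanks, punch carryover the doubles, and plate mix-ups the swaps.

Resample about 12 discordant vines and four concordant ones, using young leaves, a clean punch each time and a PVP or CTAB extraction. Run these beside the old lysates, neat and diluted tenfold. Include each reference rootstock separately, because a pooled control hides crosstalk and swapped channels.

If dilution rescues blanks, it's inhibition. If only fresh extracts match the records, it's degradation or handling, so check for a rotated plate map and re-extract the panel. If references fail, fix the assay. In some setups activated Cas12b also cuts RNA reporters, so if its reference lights both channels even without Cas13a, try a poly(U) reporter with HheCas13a, checking that pair works in your mix.

Send persistent mismatches for SSR fingerprinting, since hybrids can carry both markers or neither, and records can be wrong. On grafted vines, check the student didn't sample scion leaves.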